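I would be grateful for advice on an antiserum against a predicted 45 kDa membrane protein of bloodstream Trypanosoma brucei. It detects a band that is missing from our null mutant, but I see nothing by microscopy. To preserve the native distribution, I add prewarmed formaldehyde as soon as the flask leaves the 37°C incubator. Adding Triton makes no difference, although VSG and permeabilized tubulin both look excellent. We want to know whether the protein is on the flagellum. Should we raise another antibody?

The prewarmed fixative is what catches my attention. At 37°C, mobile VSG molecules probably become cross-linked over shorter neighbours, keeping antibodies away. Triton extracts lipid and leaves that protein mesh standing. VSG and tubulin stain regardless, so your controls cannot expose this failure. Keep the antiserum for now, and get the cells cold before any formaldehyde touches them.

1. Cool the centrifuge to 4°C. Stand 6% paraformaldehyde on ice, along with PBS, pH 7.5, containing 10 mM glucose and 40 mM sucrose. The glucose matters because starved cells can shed VSG.
2. Tip the culture straight into five volumes of the iced buffer.
3. Centrifuge cold, discard the supernatant, and wash once more in cold buffer to clear the serum.
4. Gently resuspend in iced buffer and add the same volume of cold fixative, for a final 3%. Keep the tube at 0°C for 10 minutes. Room temperature may also weaken staining.
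5. Give two cold washes and let the cells attach to poly-lysine.
6. Block for one hour in 5% BSA with 0.1 M methylamine, then apply antibodies. These stages can be at room temperature.

Prepare 0°C and 37°C samples together, each with and without 0.1% Triton, and photograph them with the same settings. Signal everywhere suggests an exposed epitope, while signal requiring detergent suggests an internal one. Signal requiring cold but no detergent points to an external epitope under the coat. VSG, tubulin and ISG-70, respectively, control for these patterns. Include your null mutant too.

If you see flagellar staining, compare it with a fluorescent fusion to check that chilling has not moved the protein, and confirm any surface claim with a non-penetrating label. The temperature effect is known qualitatively for very few proteins and its mechanism is inferred, so let your own slides decide whether a new antibody is needed.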